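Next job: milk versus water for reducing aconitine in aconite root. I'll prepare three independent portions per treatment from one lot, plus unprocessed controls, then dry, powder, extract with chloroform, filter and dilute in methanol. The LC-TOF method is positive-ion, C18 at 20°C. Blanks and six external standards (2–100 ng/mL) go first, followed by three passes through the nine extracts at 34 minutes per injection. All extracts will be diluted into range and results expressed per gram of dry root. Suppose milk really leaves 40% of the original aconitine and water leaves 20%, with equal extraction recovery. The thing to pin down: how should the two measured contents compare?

We can start with the clock, because the standards and samples are measured at different times. Twenty-seven injections at 34 minutes take about 15 hours, all after calibration. Sensitivity could drift by roughly 10–20% over that time, and aconitine can slowly degrade in methanol. That would bias absolute contents. But each pass takes only about five hours and contains both treatments, so they experience nearly the same average change. To erase a twofold difference, response would have to halve between milk and water injections in every pass. Smooth drift of the likely size would move our ratio by only a few percent, and comparing passes would reveal it.

Next, what do the extracts contain that the standards lack? Milk contributes lipids that chloroform will carry along, and suppression specific to milk would not cancel. We would need about 50% extra suppression to make the treatments look equal. However, bringing root aconitine down to nanograms per millilitre usually takes a dilution of roughly a hundredfold or more, and C18 separates it from most fat. An effect that large is unlikely, and spiking a diluted milk extract would check it.

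Finally, our denominator can change, since milk can add solids and water can leach them. If the 40% and 20% refer to total aconitine remaining, a rough 10% difference in final dry mass would shift the ratio to about 1.8. That alters the figure slightly but leaves the ranking intact.

We should therefore measure about twice as much aconitine per gram in milk-treated root as in water-treated root, at roughly 40% and 20% of the unprocessed control. Water gives the greater reduction, about 80% against 60%. Mixing the order within each pass and reinjecting a mid-range standard between passes will help secure the absolute values, but the comparison should hold as planned.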